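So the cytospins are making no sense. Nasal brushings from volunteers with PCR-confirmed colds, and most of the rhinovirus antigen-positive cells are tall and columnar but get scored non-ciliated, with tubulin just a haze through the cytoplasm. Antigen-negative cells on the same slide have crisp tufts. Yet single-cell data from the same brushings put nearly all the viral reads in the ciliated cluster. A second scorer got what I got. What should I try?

Your best bet is that these are ciliated cells that have lost their tuft staining. Early in rhinovirus C infection, acetylated tubulin can disperse through the cytoplasm while nuclear FOXJ1 persists. Evidence is mixed, and it may not hold for your strains or later in a cold, so check it in your samples. Sequencing assigns identity from the whole transcriptome, while your scoring needs a tuft, so both results can be right. Crisp tufts on the same slide argue against general staining failure, and the second scorer makes a reading error unlikely. I'd try the following, in order.

1. Co-stain spare slides for viral antigen, FOXJ1, tubulin and nuclei, setting the FOXJ1 threshold on antigen-negative cells. Count FOXJ1-positive cells as ciliated, tuft or not. Immature cells also express FOXJ1, so check that tuftless positives are commoner among infected cells than uninfected ones. If many infected cells lack FOXJ1, it may have fallen, so look for a dense apical row of basal bodies with centrin or gamma-tubulin. Avoid CDHR3, which can decline too. Add SCGB1A1 or MUC5AC on a second slide to test for secretory cells.

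2. Revisit the antigen-positive cells at high magnification with phase contrast or DIC and a short z-stack, since lost staining doesn't prove shedding. A flat apical plate with stubs supports cilia loss. If you see full cilia without fluorescence, try another marker, such as beta-tubulin IV if you used acetylated tubulin. Run a virus-only stain too, in case the haze is bleed-through.

3. Test whether preparation strips cilia from fragile infected cells. Split the next brushing, spinning half as usual and fixing half immediately in 4% paraformaldehyde for 15 minutes before letting it settle onto coated slides. More tufts on the settled infected cells would implicate handling.

4. In the single-cell data, compare virus-high and virus-negative ciliated cells within each volunteer, after checking for doublets and ambient RNA. See whether FOXJ1, CAPS and TPPP3 hold up, as a guide to which markers to stain.

If antibodies leave it unresolved, use RNA in situ hybridisation for rhinovirus and one of the retained transcripts. From now on, score lineage separately from tubulin (apical, dispersed or absent), because the proportion of infected ciliated cells lacking tufts may be a result in its own right.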